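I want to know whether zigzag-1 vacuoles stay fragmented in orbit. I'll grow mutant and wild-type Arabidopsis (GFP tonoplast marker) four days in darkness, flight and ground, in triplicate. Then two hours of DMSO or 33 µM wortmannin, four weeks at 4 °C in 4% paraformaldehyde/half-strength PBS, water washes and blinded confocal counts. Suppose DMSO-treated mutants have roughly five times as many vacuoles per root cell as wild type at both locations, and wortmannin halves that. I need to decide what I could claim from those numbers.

My first question is whether four weeks in fixative could create these numbers. Formaldehyde crosslinks proteins but stabilizes lipids poorly, and large vacuoles can collapse or vesiculate during fixation and washing. To explain the result, though, that damage would have to produce a fivefold difference between identically handled genotypes, then be halved by a drug given beforehand. Fragmentation in zigzag-1 and fusion after wortmannin are both established in living cells, so recovering both is good evidence that the relevant structure survived. Fixation may shift absolute counts, but it is an unlikely source of this pattern.

Could the vacuoles have changed on the way home? If fixation happens in orbit, membrane trafficking stops long before reentry. GFP can fade in storage and small vacuoles can become harder to see, but that would most likely undercount the mutant's fragments and shrink the difference. With countable tonoplasts and ground samples stored equally long, I see little threat here.

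I also wonder about wortmannin, which loses activity in water. Halving the count relative to DMSO at both sites shows that enough was active to do the job. Partial decay could affect the size of the response, but the untreated phenotype doesn't depend on it at all.

So I would claim that zigzag-1 root vacuoles stay fragmented in orbit, at roughly five times the wild-type count in four-day-old dark-grown seedlings, much as on the ground. I would also say that wortmannin reduces their number in both settings, consistent with induced fusion proceeding in microgravity. The rescue is partial, since treated mutants still have about 2.5 times the count of DMSO-treated wild type. I would report these as fixed-cell counts from matched root zones, and describe the responses as similar at two hours, which leaves room for small differences in extent or speed.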